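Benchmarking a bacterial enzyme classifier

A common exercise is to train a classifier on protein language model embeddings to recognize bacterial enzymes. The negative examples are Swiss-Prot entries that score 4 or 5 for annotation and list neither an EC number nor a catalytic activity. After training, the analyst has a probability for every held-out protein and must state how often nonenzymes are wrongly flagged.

Simply counting flagged negatives blames the model for any real enzymes it finds among them. Annotation scores measure quantity, and catalysis may appear only in other fields. Allow for roughly one negative in twenty to one in six showing catalytic evidence, and for only about three in five having a supported noncatalytic role. These proportions rest on limited annotation evidence, so measure your own.

Retrieve current names, families, reactions, EC numbers, Gene Ontology terms and cautions for all negatives. Without viewing predictions, screen for pseudoenzymes, inhibitors and noncatalytic subunits, and then assign grades. Explicit catalytic annotation means "enzyme", while a suggestive name or family means "likely enzyme". A recognized noncatalytic role without catalytic evidence means "nonenzyme". Sparse or contradictory records are "uncertain".

Next, compare counts, mean probabilities and flagged fractions across grades. An excess of calls in the enzyme grades points toward label errors, although homology-based annotations can repeat a model's mistakes. Present the overall figure as positive calls among proteins lacking enzyme annotation. Add the rate for supported nonenzymes, both alone and pooled with the uncertain grade.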